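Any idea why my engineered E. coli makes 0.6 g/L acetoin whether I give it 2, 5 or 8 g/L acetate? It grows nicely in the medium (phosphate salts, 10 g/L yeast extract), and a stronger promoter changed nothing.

Your acetoin is probably coming from the yeast extract, which at 10 g/L could supply that much. Run 0 and 5 g/L acetate, each with 1 and 10 g/L yeast extract, and follow OD, pH, acetate and acetoin.

- If acetoin tracks yeast extract and appears without acetate, switch to minimal medium with acetate-adapted precultures. Growth can stall on 5 g/L acetate, so start with one 0.9 g/L dose of aspartate, plus vitamins including thiamine and nicotinic acid. Strains differ, so include aspartate-free and acetate-free controls.
- If acetate is barely consumed, hold the pH near 7, then try overexpressing acs or ackA-pta.
- If acetate disappears without extra product, pyruvate supply may be limiting, which would also explain the promoter result. Try deleting ldhA and adhE, which may help even aerobically, or increasing malic enzyme and glyoxylate shunt activity.

Check for 2,3-butanediol too, since acetoin reduction can hide production. Before reporting a yield on acetate, confirm incorporation with 13C-acetate.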